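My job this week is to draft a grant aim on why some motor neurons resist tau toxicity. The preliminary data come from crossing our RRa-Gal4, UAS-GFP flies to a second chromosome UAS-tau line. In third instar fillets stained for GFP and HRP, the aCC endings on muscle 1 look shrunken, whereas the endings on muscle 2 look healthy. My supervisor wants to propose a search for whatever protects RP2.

The natural reading is that both neurons received tau and one coped, but that assumes expression I have not established. These larvae inherited a single driver-GFP chromosome. At this age, one copy usually reveals just aCC, and RP2 appears with two. Our resistant neuron may simply have made very little tau.

The aim must wait for a better cross. Calling the driver chromosome D, I will use double balancers to make UAS-tau/UAS-tau; D/D and mate it to D/D, rejecting any remaining balancers by larval markers. I will compare UAS-tau/+; D/D offspring with D/D controls.

Not every lab sees this dependence on dosage, so I will stain one-copy and two-copy larvae together. I want to find RP2 behind aCC in the cord and tally green terminals on muscles 1, 2, 9 and 10. I also need tau staining in each cell body, because absent GFP does not prove absent Gal4.

Only if traced RP2 terminals stay healthy at tau levels that damage aCC will I propose looking for a protective factor.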